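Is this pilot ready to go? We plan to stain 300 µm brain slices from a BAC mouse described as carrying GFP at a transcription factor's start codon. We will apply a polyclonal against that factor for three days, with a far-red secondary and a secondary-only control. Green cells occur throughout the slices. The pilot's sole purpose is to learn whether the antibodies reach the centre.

Your stain and reference signal could come from the same molecule, and linked readouts can agree for the wrong reason. Similarly, cargoes released from one kind of tether might all arrive late because release is slow, with transport itself normal.

Here, GFP may retain a native fragment that the polyclonal binds. Green cells would then stain whether or not they made the real factor, spoiling any claim of reporter fidelity. But you are asking only how far the antibodies travel. To label either protein at the centre, they must get there.

Run it as written. Cut across a stained slice, and compare far-red labelling of green cells in the middle and at the edges. Comparable signal, above your secondary-only control, shows that the antibodies reach the centre.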